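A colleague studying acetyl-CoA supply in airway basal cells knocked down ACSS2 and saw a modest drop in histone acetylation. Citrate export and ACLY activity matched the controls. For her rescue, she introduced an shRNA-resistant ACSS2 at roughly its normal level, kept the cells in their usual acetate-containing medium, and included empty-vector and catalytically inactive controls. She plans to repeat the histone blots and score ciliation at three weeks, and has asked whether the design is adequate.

The design is sound. ACSS2 with acetate becomes a doubtful rescue when it is asked to replace lost citrate export or cleavage. In export-deficient airway cells, it can deepen the ciliation defect despite raising total acetyl-CoA. Her cells have a working citrate route, and the enzyme she is returning is the one she removed, so no change of source is involved. She should carry on with this ordinary add-back. Recovery with active ACSS2, but not the inactive version, would tie the defect to loss of its activity.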